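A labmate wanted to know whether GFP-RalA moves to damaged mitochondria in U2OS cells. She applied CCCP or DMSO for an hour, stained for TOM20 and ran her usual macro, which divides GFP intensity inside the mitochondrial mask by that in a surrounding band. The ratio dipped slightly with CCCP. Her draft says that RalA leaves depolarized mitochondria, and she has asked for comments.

The dip could reflect arrival. After CCCP, Ral tends to form puncta beside mitochondria, where they miss the mask and brighten the band, lowering the ratio. Overlap coefficients would miss them too. Draw intensity profiles across mitochondria in each condition. If the peaks coincide, keep the macro. If they are offset, measure each punctum's distance to the nearest mitochondrion in both conditions. Compare these distances with those of puncta randomly repositioned within the same region, since perinuclear crowding alone shortens them. Hold the claim that RalA leaves until this is checked.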